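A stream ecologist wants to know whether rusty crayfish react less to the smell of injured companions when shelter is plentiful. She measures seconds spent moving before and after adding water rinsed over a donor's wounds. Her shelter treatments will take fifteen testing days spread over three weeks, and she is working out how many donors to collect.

Pool rinse from at least three donors, freeze daily portions immediately at −20°C, and dilute after thawing, provided a pilot supports this for rusty crayfish.

The reasoning starts with the score, (after − before)/before. It reflects shelter, the test animal, that day's conditions and cue strength. With a new donor daily, the last two change together and cannot be separated. One pool holds the donor contribution constant, but must last three weeks. Freezing can provide that time, since northern crayfish rinse stays active for about a month.

The pool must also stretch far enough. Exposure equals donors per liter of working solution × dose volume ÷ tank volume. Once the response saturates, extra cue only wastes animals. For northern crayfish, 20 mL per 10 L at one donor per liter leaves roughly a tenfold margin, so three donors supply 150 doses.

Neither property is guaranteed in another species, and laboratories disagree. First compare fresh cue, frozen cue and water at the intended dilution, because strong doses can conceal lost potency. Then keep water controls running throughout.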